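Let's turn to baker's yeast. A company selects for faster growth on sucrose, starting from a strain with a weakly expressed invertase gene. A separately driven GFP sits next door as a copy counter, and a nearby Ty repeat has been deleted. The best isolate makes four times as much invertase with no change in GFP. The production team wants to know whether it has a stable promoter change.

Don't promise them that. Duplications still form without the repeat, and sucrose rewards them even when they omit GFP. The resulting arrays can collapse once selection stops. Brighter GFP would have supported amplification, but steady GFP can't exclude it. Measure the invertase gene by qPCR against a distant single-copy locus. At efficiencies near 100%, relative dosage is 2^(−ΔΔCt), where ΔΔCt is the isolate's target-minus-reference Ct less the parent's. Fourfold dosage would explain the whole gain. Read the promoter sequence as well, since bacterial experience can't give us the odds in yeast.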